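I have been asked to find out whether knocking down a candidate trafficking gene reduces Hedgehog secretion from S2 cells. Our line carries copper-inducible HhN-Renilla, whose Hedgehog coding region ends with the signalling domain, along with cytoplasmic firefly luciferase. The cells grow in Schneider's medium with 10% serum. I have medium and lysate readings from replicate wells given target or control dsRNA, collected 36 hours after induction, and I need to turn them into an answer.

Before calculating anything, I should ask whether the culture conditions limited how much protein was fit for export. That can happen with overexpressed full-length Hedgehog. It consumes cholesterol when it cleaves itself, fly cells cannot make sterols, and serum may supply too little. Precursor then stays in the endoplasmic reticulum and inflates the lysate reading. For that construct I would want extra cholesterol before and during induction.

Our construct, however, ends with the signalling domain. It has no cleavage to undergo and never acquires cholesterol, so there is no precursor waiting for sterol. Ordinary complete medium was appropriate, and I can analyse the readings I have.

1. I will subtract the appropriate blank from each reading and scale for the fraction of medium or lysate assayed.

2. For each well, I will calculate R = total medium Renilla activity/total lysate Renilla activity. This matters most, because medium activity alone would also fall if the knockdown simply left fewer cells or reduced expression.

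3. I will inspect the firefly readings. A large drop in the lysate would suggest poor growth or health, while activity in the medium would suggest leakage from damaged cells.

4. I will divide the mean R for the target dsRNA by the mean R for the control on the same plate, and show the spread among wells.

5. Before attributing a difference to the gene, I will confirm the knockdown and repeat the experiment on separate days, including a second, non-overlapping dsRNA.

If R is reproducibly lower in healthy cells, I will report that the knockdown reduces HhN secretion. That would be a reasonable outcome, since HhN depends on the secretory pathway, including COPII export. I will name the construct in my conclusion, because cholesterol-modified Hedgehog traffics differently and may not respond in the same way.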